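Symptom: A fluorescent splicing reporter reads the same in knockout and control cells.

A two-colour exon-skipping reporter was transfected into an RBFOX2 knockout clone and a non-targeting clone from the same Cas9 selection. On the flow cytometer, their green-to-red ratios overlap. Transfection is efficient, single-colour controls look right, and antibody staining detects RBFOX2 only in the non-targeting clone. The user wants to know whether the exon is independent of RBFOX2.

Possible cause: A selected control can stain positive while holding far less protein than parental cells. If the exon needs more than that amount, both clones read as knockouts, however many cells you acquire. The frequency of such clones is unknown.

Check: Blot the control against a twofold dilution series of parental lysate, correcting for loading.

Remedy: If it is low, rerun the reporter in parental cells and in the knockout with RBFOX2 restored in steps up to the parental level. Judge the exon only after testing that level.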